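A perception researcher might assume that two questions about one illusion can safely be averaged. Brush a visible hand beside a rubber one, and people can feel touch on both and own both. But a wrong-sided rubber hand lowers ownership while touch stays high, so the average blunts the change.

A cell biologist might similarly trust a whole-cell measurement of the signalling protein Rho. In cells lining blood vessels, however, the regulator DLC1 can stop Rho activation on the cell's underside without lowering the total. Both measurements bury a responsive part among parts that behave differently.

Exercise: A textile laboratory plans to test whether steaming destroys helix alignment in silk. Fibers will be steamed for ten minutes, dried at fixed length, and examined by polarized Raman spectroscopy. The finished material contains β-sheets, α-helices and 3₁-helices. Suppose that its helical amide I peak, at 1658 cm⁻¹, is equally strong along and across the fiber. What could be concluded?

Solution: The peak merges two helix types, just as the score merges two sensations and the assay merges regions of a cell. Those cases involve dilution, but here the parts have opposite signs. Axial α-helices are brighter in parallel polarization and axial 3₁-helices in perpendicular. Equal heights could thus mean either disorder or balanced order, and steam might be blamed for damage that it never did. Such a balance is probable in one silk and untested in this material.

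Because the two types overlap, the laboratory needs further bands before concluding anything. It should fit both spectra jointly over 1150–1750 cm⁻¹, for steamed and untreated fibers, and compare heights at 1266, 1241 and 1416 cm⁻¹. Clear polarization at 1266 and 1416 after steaming would show that oriented helices remain, whereas 1241 alone could reflect β-sheets. The steamed helices can be called consistent with random only if all these bands are isotropic too, within small uncertainties.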